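Dear student,

Anyone dissecting mosquitoes might assume that malaria cysts in the gut promise an infectious insect. In the heat, though, many such infections never reach the salivary glands, possibly because the cysts are cleared or never rupture.

Fly researchers meet something similar when they watch actin cones sweep along bundles of developing sperm. The movement can look flawless in a mutant even though many sperm never receive their own membranes. In each case, a convincing start gets mistaken for completion.

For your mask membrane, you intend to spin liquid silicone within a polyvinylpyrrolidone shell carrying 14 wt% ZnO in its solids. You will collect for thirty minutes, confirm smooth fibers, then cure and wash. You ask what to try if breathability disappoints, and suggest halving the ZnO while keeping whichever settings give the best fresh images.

You too would be steering by a sign that appears before the decisive step, and which can stay favorable when that step fails. Fresh fibers are your cysts or cones, and separate strands after washing are your completed process. Because the shell props up good and bad cores alike, each new batch would look like the solution.

Halving is unlikely to help. Shell loadings from about 5 to 16 wt% can all leave nearly airtight films, perhaps because particles interfere with the uncured silicone. Change when you add them. Spin a particle-free shell, cure for 24 hours at 100 °C, and rinse three times in ethanol. Then supply ZnO at 4–14% of the mat's mass, at 0.1–0.35 mg/mL in isopropanol, and graft under 365 nm light at 5 mW/cm² for two hours. Rinse, dry and judge the result by airflow.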